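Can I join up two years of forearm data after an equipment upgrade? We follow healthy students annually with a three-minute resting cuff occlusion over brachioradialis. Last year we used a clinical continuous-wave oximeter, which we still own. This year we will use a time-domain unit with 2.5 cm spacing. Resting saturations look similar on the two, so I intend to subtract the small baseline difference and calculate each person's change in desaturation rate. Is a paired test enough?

Each machine turns detected light into saturation through its own algorithm and sampled volume. Continuous-wave devices assume how tissue scatters, while a bulk time-domain fit measures scattering but still blends muscle with skin and fat. Either might contribute to disagreement, though the cause is unsettled.

Your upgrade could therefore masquerade as a large physiological change. Expect roughly 4 points per minute from the new unit on lean forearms, whereas a clinical oximeter can fall two to three times as fast despite a similar baseline. Subtracting a constant leaves every slope unchanged, and a paired test cannot separate year from device.

Keep the old oximeter for the longitudinal comparison. To assess switching, record some volunteers on both, using the same muscle, noting fat thickness and confirming loss of the finger pulse. Compare first-minute slopes, then plot the difference between devices against their mean throughout occlusion and recovery. A trend rules out a constant correction. Also look for clipping at the reporting limits.

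Evidence covers few models, so your gap may differ, and this check cannot tell you which device is more accurate.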